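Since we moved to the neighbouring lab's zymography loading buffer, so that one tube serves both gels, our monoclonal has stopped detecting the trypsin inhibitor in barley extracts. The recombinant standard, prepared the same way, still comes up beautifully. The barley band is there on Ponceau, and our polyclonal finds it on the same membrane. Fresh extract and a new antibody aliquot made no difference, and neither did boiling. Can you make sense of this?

Zymography buffer normally has no reducing agent, and your monoclonal probably needs the natural protein reduced. Barley trypsin inhibitors are held tightly by disulfides, which boiling won't break, so its epitope may be staying buried while the polyclonal recognises other sites. A recombinant, even a folded one, can be detected without reduction when the natural protein isn't, so your standard doesn't validate the buffer.

Run extract and standard in three ways, leaving empty lanes between them because reductant diffuses:

- Use the zymography buffer alone.
- Add fresh DTT to 100 mM and heat at 95°C for five minutes.
- Use your old buffer.

If DTT restores the band, split each sample from now on, reducing the blot portion and leaving the zymogram portion unreduced and unheated. If only the old buffer works, return to it and compare the recipes, particularly the SDS.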